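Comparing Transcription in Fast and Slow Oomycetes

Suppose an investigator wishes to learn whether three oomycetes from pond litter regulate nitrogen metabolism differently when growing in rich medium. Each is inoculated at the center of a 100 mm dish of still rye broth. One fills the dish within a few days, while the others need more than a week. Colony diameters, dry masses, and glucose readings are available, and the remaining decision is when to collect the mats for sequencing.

The harvest should be defined by the free amino acids remaining in each dish. Expect that about half may be gone when a mat covers only a fifth of the surface, and nearly all before it reaches the wall. Dry mass can continue rising afterward, possibly from internal reserves, and leftover glucose does not show that nitrogen remains. Because species respond differently to depletion, even equally exhausted cultures can hide or create differences.

1. Use one batch of broth at a fixed depth, such as 3 mm, and save an uninoculated portion.
2. Grow a pilot series of each species, sampling broth from about 10% to 80% coverage. For circular mats, coverage = (colony diameter / dish diameter)². A 45 mm colony here covers 20%.
3. Filter out hyphae, precipitate protein, and measure free amino acids and ammonium on an amino acid analyzer. Ninhydrin with a glycine standard is cheaper, but its signal includes ammonium. The fraction remaining is the spent concentration divided by the uninoculated concentration.
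4. Starting from 20%, select for each species a coverage that leaves about half or more. This choice matters most, since a fast grower can use the rest within a day. Pool small mats if tissue is scarce.
5. Freeze and assay broth from every experimental dish at harvest, because inoculum vigor shifts the timing.
6. Reject overly depleted cultures before sequencing, using a window chosen beforehand. A range of 40–70% remaining is reasonable but untested.
7. Confirm that residual concentrations are similar across species, and report them. High nitrate reductase expression gives a further warning in Phytophthora, but not in Pythium.

The point where starvation responses begin is uncertain, and half-depleted cultures may already be affected, which an earlier harvest can help check. Age also brings other changes, including sporulation. Recalibrate for each species, medium, and depth, following whichever nutrient runs out first. The coverage guide does not extend to shaken cultures, agar, or host tissue.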